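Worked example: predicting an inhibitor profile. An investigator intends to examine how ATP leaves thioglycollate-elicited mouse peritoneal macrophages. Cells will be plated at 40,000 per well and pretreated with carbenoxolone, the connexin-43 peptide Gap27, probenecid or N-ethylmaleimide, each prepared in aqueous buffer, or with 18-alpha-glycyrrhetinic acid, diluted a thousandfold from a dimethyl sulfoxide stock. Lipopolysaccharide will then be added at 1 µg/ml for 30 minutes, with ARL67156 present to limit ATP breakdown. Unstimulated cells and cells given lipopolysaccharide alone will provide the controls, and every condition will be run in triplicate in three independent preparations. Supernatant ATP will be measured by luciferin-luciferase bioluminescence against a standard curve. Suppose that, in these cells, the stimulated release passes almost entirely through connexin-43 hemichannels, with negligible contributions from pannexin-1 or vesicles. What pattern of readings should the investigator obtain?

Lipopolysaccharide alone should raise supernatant ATP well above the unstimulated level. Carbenoxolone, Gap27 and 18-alpha-glycyrrhetinic acid should each bring it back towards baseline, while probenecid and N-ethylmaleimide should leave it close to the value for lipopolysaccharide alone, assuming effective, non-toxic doses.

The pattern follows from the targets. Carbenoxolone and 18-alpha-glycyrrhetinic acid both block connexin channels, although neither is selective enough to identify the route by itself. Gap27 mimics part of an extracellular loop of connexin-43 and provides the more specific evidence. Probenecid inhibits pannexin-1 while largely sparing connexins, and N-ethylmaleimide is used to block vesicle fusion. Since those two routes contribute almost nothing here, inhibiting them should remove almost none of the signal. ARL67156 preserves released ATP across the conditions, making the differences easier to see.

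One treatment, 18-alpha-glycyrrhetinic acid, brings in dimethyl sulfoxide that the controls lack. A thousandfold dilution leaves only 0.1%, however, which macrophages ordinarily tolerate over so short an experiment and which is very unlikely to suppress either ATP release or the luciferase reaction substantially. Carbenoxolone and Gap27 also test the same route without any solvent, so the interpretation does not rest on that condition.

The readings should thus fall into a low group, comprising unstimulated cells and the three connexin blockers, and a high group, comprising lipopolysaccharide alone, probenecid and N-ethylmaleimide. Incomplete blockade may leave the inhibited wells somewhat above baseline.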